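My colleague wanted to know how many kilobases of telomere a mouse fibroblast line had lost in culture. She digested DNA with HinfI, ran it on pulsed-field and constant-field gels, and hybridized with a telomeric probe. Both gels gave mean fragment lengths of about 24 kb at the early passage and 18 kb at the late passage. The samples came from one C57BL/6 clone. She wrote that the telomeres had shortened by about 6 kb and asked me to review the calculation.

Her calculation stands. Mouse HinfI fragments carry roughly 10 kb of subtelomeric DNA, which must be removed when someone wants an absolute repeat length or a comparison with human cells. Here, she is taking the difference between two passages of one clone, cut with the same enzyme. Both means contain the same subtelomeric contribution, so it cancels, and no calibration is needed. She should report a loss of about 6 kb with the usual measurement uncertainty, listing the two original values as mean terminal restriction fragment lengths.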